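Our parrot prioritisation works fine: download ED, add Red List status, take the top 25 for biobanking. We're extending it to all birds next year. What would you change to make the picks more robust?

The biggest change I'd make is to choose species as a set, accounting for what is already banked. Individual rankings can select close relatives that represent the same deep branch. Mark species with adequate existing holdings as covered, pick the one adding the most unbanked branch length weighted by extinction risk, then recalculate and repeat.

Run that across 100 to 1,000 complete dated trees and record how often each species is chosen. Those selected in, say, 80% of runs are firm picks, and feasibility can settle the rest. About a third of the species in the original BirdTree phylogeny had no genetic data, so check any such picks against newer studies. If you'd rather keep a simple download, use published EDGE2 scores and review close relatives by hand.

In any download, flag scores imputed from relatives for species missing from the tree, since they can run high or low. The bias varies by method and may be small in birds, so check by recalculating on complete trees, or seek an independent divergence date, before such a score wins or loses a species its place.

Settle on one taxonomy before joining anything. BirdLife's is convenient because it matches the Red List, but splits and lumps need manual checking. Review Data Deficient species separately so they don't silently disappear, and record all data versions.

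Across all birds, 25 places may go largely to species you can't sample, so keep a ranked reserve of about 50 and check permits and zoo holdings early. Count a species as banked only if the material suits your purpose, since frozen tissue for DNA can't replace viable cells. Try the new method on parrots first, where you'll recognise odd results.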